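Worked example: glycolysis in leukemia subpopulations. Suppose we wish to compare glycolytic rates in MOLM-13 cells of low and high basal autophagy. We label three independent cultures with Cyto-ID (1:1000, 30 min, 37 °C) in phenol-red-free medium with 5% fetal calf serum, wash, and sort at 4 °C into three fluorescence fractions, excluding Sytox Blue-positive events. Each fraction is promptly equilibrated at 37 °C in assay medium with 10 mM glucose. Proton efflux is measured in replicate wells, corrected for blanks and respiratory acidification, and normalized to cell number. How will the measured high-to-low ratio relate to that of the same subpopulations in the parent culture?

If this ratio came out wrong despite clean blanks and a good viability gate, where would I look? I would need something that alters glycolysis in membrane-intact cells, and does so unequally in the high and low fractions.

The dye is one candidate, since bright cells carry more of it and Sytox Blue cannot see early injury. But this is a brief exposure at the ordinary working dilution of a live-cell stain, followed by a wash and a prompt assay. To lower the ratio by a fifth through cell death, roughly a fifth of the high cells would have to stop metabolizing after passing the gate while the low cells were spared. Subtler mitochondrial injury could raise glycolysis instead, but it too would have to be substantial and selective. Nothing here makes either likely.

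Next I would suspect the cold sort. Chilling suppresses glycolysis, and sorting can disturb metabolite pools, so absolute rates may differ from those in the flask. However, both fractions are the same cell line taking the same journey, and glycolysis resumes within minutes in warm glucose medium. A shared proportional loss cancels in the ratio. Prompt measurement also leaves little time for the fractions to drift back towards the parent distribution.

Finally, brighter cells may be larger and so export more acid per cell. That could matter if I attributed the difference to autophagy, but those cells were equally large in the parent culture, so it doesn't distort the comparison being asked for.

I expect the measured high-to-low ratio to approximate the per-cell ratio of those same subpopulations in the parent culture, even if absolute rates shift somewhat. Cell volume or protein per cell would tell me how much of any difference reflects size.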